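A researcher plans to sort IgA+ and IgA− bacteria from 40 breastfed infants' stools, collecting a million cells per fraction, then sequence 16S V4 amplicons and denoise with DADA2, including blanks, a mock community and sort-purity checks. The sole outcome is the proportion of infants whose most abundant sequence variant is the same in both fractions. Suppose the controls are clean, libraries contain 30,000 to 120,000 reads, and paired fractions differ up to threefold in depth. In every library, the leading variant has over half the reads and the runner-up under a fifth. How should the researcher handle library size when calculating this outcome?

The outcome requires one fact from each library, namely which variant ranks first. Library size matters only if it can change that identity. Dividing every count in a library by its total, or by any other common factor, leaves the ranking untouched, so scaling cannot alter the result.

Sampling noise is the next candidate. In the least favourable case, a library of 30,000 reads gives the leader more than 15,000 and the runner-up fewer than 6,000. That gap exceeds 9,000 reads, while its sampling standard deviation is on the order of 140. A reversal by chance is effectively impossible, and sorting a million cells creates no meaningful bottleneck either. Rarefying would discard reads and return the same winners.

Depth does affect how many rare variants DADA2 detects, so a threefold difference could matter for richness or for the presence of minor taxa. Neither is being measured. A sequence making up over half of a library will be recovered at every stated depth, and exact sequences can be compared directly between fractions processed together.

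The remaining question is whether composition could shift between sorting and sequencing, through accumulating contaminants or unequal amplification over successive PCR cycles. Clean blanks, a well-behaved mock community and good sort purity argue against a distortion large enough to create a lead of more than two and a half times. Differences in 16S copy number can separate read abundance from cell abundance, but the outcome is defined by sequence variants, and equalising depth would not correct that anyway.

The researcher should therefore use all the denoised reads without rarefaction or normalisation, identify the top variant in each fraction, count the infants whose two fractions match, and divide by 40. With these margins, it is virtually certain that unequal library size has no effect on that proportion.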